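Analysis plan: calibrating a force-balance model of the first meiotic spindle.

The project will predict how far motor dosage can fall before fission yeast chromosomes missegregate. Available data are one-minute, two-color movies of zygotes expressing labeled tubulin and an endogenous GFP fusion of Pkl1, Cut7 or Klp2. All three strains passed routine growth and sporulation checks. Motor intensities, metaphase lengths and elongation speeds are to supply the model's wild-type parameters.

Each movie comes from a cell relying entirely on a modified motor, which can suffice for growth and sporulation yet underperform in meiosis I. Fitting directly would build partial mutant behavior into every dosage prediction.

We will therefore compare each fusion with untagged controls in rich-medium mitosis, mating-medium mitosis and meiosis I, treating assembly, metaphase and anaphase separately. We will look particularly for protrusions and short, prolonged metaphase spindles with Pkl1, collapse with Cut7, and long spindles with Klp2. Intensities will come only from unaffected phases and remain approximate. Untagged zygotes will supply lengths and speeds.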